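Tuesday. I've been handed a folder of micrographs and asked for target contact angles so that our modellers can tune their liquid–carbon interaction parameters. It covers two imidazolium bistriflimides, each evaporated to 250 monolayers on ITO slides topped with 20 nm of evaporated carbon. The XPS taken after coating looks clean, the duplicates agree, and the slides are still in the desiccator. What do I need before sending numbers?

These pictures come from condensing liquid onto a thin film that the liquid itself can move. As the dose builds, carbon can lift or draw back, leaving droplets on ITO. With these salts I should expect openings by roughly 200 monolayers, so 250 worries me. The XPS only describes the starting surface, and duplicates would fail alike.

First, then, I'll put the slides back in the SEM at around 50,000× and search gaps and pinholes for ITO grain, pulled-back carbon and tiny droplets among big ones. AFM steps near 20 nm would back that up. Finding no indium in fresh XPS wouldn't reassure me, since liquid can hide it.

If the film has opened, I'll label these angles as apparent and request 25, 50, 100 and 150 monolayers, with separate bare ITO and undosed references. The modellers will get angles from one dose that leaves the carbon intact under both liquids, measured away from edges. Otherwise they would probably make carbon too weakly attractive. That bias hasn't been measured, so I can't correct for it.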